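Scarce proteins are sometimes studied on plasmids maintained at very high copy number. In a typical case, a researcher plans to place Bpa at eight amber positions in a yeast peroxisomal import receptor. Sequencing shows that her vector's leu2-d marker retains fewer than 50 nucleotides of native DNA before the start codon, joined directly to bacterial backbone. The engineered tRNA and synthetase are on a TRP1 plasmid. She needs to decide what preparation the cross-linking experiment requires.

The usual practice is to accept a vector's marker as supplied, and its flaw is that a marker fragment may carry a second gene. In pESC-LEU, a leucine tRNA gene begins 463 nucleotides upstream of the LEU2 coding region and is reported to hinder Bpa incorporation severely, although the evidence is qualitative and confined to that vector. Deleting the segment between its HpaI and SfoI sites is the remedy there.

The deciding question is thus how far the marker extends upstream. This one ends within 50 nucleotides of the start codon, hundreds of nucleotides short of the tRNA gene. Accepting the vector as supplied is correct in this case.

She should clone the receptor with a C-terminal triple FLAG tag and a non-amber stop codon, and then make single amber variants. A small pilot with and without 0.5 mM Bpa will reveal any background readthrough. A position already known to touch a partner should yield a shifted band only with both Bpa and 365 nm light. When those routine controls pass, she can complete the panel.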